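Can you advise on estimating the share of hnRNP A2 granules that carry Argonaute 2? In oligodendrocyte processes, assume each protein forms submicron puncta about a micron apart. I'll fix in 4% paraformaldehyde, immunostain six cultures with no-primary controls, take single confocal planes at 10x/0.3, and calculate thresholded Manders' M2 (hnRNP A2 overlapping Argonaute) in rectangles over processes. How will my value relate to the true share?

If this gave a wrong number with clean no-primary controls, I would suspect the optics, since those controls only reveal background staining. At NA 0.3, I estimate a lateral resolution of roughly 1 µm and an optical section of roughly 10 µm or more. Each punctum therefore blurs to about the distance between neighbours, and a single plane includes the whole thickness of a process.

Would that be enough to matter? Both channels would merge into nearly continuous ribbons along the same thin process. Most hnRNP A2 intensity would then fall on Argonaute-positive pixels even if no granule contained both proteins. Raising the threshold would only select bright stretches, without recovering individual granules. M2 also measures a share of intensity rather than a share of granules, although I expect that to matter much less than the blur.

I expect your value to overestimate the true share, probably approaching 1 almost regardless of the biology, unless the true share is already that high. I would use a 60–100x oil objective of about NA 1.4, with roughly 70–90 nm pixels and z-stacks. I would then count hnRNP A2 puncta with an Argonaute centre within a preset distance, and estimate chance matches by shifting one channel along the process.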